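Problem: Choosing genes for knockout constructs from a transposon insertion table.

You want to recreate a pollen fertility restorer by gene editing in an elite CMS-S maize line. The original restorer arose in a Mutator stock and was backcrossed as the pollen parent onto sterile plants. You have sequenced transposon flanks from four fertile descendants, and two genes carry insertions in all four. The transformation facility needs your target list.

Action: Before ordering constructs, add insertions found in three of the four plants. Mutations at many loci restore CMS-S pollen, and every backcross selects for new ones, so a fertile descendant can truly lack the original restorer. Both perfect matches could be bystanders, and deeper sequencing would not fix that.

Genotype the expanded list in a larger family. Confirm fertile noncarriers by PCR and, if the restorer is homozygous seed-lethal, cross them with CMS-S carriers. Normal kernels indicate a different restorer and leave the candidate standing, while about half defective kernels count against it. Then choose your targets.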